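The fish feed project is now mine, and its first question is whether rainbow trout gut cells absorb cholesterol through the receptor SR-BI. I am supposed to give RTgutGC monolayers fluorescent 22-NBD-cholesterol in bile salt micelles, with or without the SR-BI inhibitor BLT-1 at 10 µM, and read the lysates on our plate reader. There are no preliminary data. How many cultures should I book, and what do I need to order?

I can't choose a culture number until I have a tracer that responds. In differentiated human Caco-2 cells fed 5 mM taurocholate micelles, this dose of BLT-1 removes over half of 21-methylpyrenyl-cholesterol uptake and leaves NBD uptake where it was. If trout cells share that behaviour, I could repeat the draft protocol all year and miss a large effect. So I need a pilot.

I'll offer NBD and the pyrene probe separately at 5 µM, each with and without inhibitor. Radiolabelled cholesterol would also do as the comparison. For fluorescence, I'll wash with buffer containing 2 mM taurocholate, lyse in 0.5% SDS detergent, and read against standards prepared in lysate. Excitation/emission will be 330/400 nm for pyrene and 470/530 nm for NBD.

If only the comparison tracer drops, its effect and variance will set my replicate number. BLT-1 could be hitting something else, so I'll also see whether SR-BI knockdown shrinks the effect.

If NBD drops, I'll check viability and repeat in cells lacking SR-BI. A drop that needs the receptor means NBD may serve, while one that persists points elsewhere.

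If neither drops, I'll examine inhibitor activity, receptor expression and the carrier. In PC-3 prostate cancer cells, BLT-1 blocks about half of pyrene uptake from high-density lipoprotein but leaves uptake from low-density lipoprotein alone.

Could an unmoved NBD signal be my control for passive entry? That needs its own test, because labs get different results. Uptake can fall in mouse macrophages lacking SR-BI, and in Caco-2 cells given about 50–100 µM ezetimibe, which inhibits the transporter NPC1L1. Neither shows a response to BLT-1, but I'd try ezetimibe and knockdown of SR-BI or NPC1L1 before calling NBD passive.

I'll order both probes today and book only the pilot cultures.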